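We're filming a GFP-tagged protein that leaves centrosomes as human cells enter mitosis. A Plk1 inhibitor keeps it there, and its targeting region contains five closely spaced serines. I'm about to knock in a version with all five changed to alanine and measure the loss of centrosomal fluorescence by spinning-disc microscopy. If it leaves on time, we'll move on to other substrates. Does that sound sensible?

Timely departure wouldn't clear these sites. Five substitutions in a targeting region might loosen docking enough that the protein leaves without phosphorylation, hiding a block that fewer changes would expose. In the same round, mutate only the conserved serines fitting the Plk1 consensus, and overlapping pairs of them. Film these beside wild type and your five-site line, then pursue whichever lingers longest. Precedent for this masking is slim, so check directly by adding inhibitor to the five-site line. If that protein still leaves while wild type stays, it has bypassed the kinase.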